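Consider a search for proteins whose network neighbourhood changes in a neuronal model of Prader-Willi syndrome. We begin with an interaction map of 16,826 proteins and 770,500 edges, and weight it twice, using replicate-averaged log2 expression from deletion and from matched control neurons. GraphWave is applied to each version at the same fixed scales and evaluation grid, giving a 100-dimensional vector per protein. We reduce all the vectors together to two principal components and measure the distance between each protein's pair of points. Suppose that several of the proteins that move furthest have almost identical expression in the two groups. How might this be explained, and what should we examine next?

I'll trace what actually reaches a protein's point. Its expression enters the edge weights, but so does that of its partners, of which there are about 92 on average. Heat diffusion then brings in edges further away. An unchanged protein can therefore acquire a different diffusion pattern because its neighbours changed.

Could the algorithm invent that movement? GraphWave calculates heat wavelets and samples their characteristic functions, with no random walks or random initialisation. With fixed scales and grid, identical inputs give identical vectors, apart from rounding far too small to reorder the leading hits. Joint PCA puts both networks on the same axes, and flipping an axis changes no distance. Projection can discard movement, but cannot enlarge it.

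What was left behind earlier is replicate variation. A protein with few partners could move because one weakly expressed partner has a noisy average. That could explain individual hits, although it is less plausible where several well-measured neighbours change consistently.

My reading is that these proteins sit in neighbourhoods whose expression has changed, which is exactly what the method seeks. I'd next list their most altered edges, inspect the first and second neighbours across replicates, and look for deleted-region genes or shared pathways. Resetting those neighbours to control values should collapse the distance if they are responsible, while shuffling sample labels would show whether it exceeds sampling noise. For convincing candidates, I'd then test interactions, localisation or activity, since the movement itself does not demonstrate altered function.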